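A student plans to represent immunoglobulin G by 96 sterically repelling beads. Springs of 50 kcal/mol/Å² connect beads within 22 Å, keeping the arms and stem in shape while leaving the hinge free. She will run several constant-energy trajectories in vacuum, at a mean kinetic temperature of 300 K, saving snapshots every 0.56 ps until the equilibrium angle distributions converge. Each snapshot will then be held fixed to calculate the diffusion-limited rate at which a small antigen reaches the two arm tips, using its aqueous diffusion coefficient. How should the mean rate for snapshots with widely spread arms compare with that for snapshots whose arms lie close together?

Each arm tip absorbs antigen and depletes the solution around it. When the tips are close, their depletion zones overlap and they compete for the same molecules. For two spherical sinks of radius a at separation d, the total rate constant is approximately 8πDa/(1 + a/d), where D is the antigen's diffusion coefficient. Taking a as roughly 1.5 nm, tips 6 nm apart achieve about 80% of the rate for two independent sinks, and tips 15 nm apart about 90%. Closely spaced arms also obstruct access to each other.

Does sampling in vacuum matter? Solvent collisions and hydrodynamics govern how quickly conformations interconvert, but leave the equilibrium distribution for a given potential and temperature unchanged. Solvent-mediated forces could alter how common each angle is in a real antibody, but she is comparing frozen shapes grouped by angle, with aqueous diffusion supplied separately.

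Snapshots with widely spread arms should therefore have a modestly higher mean rate, by roughly 10–20% for these dimensions.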